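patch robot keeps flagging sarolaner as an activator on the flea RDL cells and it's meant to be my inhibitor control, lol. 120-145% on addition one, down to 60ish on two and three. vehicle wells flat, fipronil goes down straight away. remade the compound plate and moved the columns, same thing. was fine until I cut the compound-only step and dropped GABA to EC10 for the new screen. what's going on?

Your new protocol is most likely catching a real, brief potentiation before sarolaner's block develops. An allosteric antagonist can increase current on first contact. Its relative lotilaner does this on fly RDL when it reaches unexposed receptors together with low GABA, and only later peaks are inhibited, whereas fipronil inhibits from the first pulse. Your compound-only step used to let block develop before GABA arrived, and EC10 now leaves plenty of room to see an overshoot. Flat vehicle wells, prompt fipronil block and the remade plate argue against run-up or a plate error.

Sarolaner on flea RDL may not behave the same way, so run one plate of unexposed cells crossing EC10 and your old GABA concentration with and without the original preincubation, or about five minutes. Include sarolaner without GABA to check for direct current or a leak shift. If preincubation removes the overshoot at EC10, as I'd expect, timing is enough to fix it. If only higher GABA does, use EC50 to EC80 for inhibitor calls.

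For the screen, I'd restore the compound-only step. If you can't spare the time, use fipronil as the control and score inhibition on addition three, bearing in mind that 60% may not be sarolaner's full effect, even if it looks level. Don't average the additions, because the overshoot cancels part of the block. If you went to EC10 to find potentiators, require enhancement across all three additions, or inhibitors that behave like this could end up on your activator list too.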